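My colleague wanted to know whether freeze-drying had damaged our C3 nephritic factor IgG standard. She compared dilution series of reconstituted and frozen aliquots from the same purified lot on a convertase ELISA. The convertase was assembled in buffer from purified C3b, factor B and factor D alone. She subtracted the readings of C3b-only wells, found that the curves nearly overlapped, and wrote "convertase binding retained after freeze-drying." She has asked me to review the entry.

Her approach is appropriate, and her wording matches what she measured.

I looked first at what was in the wells. Nephritic factor results become hard to interpret when properdin is present, either from serum or as an added reagent. Some antibodies lose their stabilizing activity at circulating properdin levels while still binding above cutoff at a low added dose. Calling those antibodies independent from an ELISA would be wrong, and subtyping them takes functional testing with and without properdin.

Here the IgG is purified and the convertase is made from three purified proteins. No properdin is supplied to suppress either aliquot, and she makes no claim about subtype. Both aliquots also come from one lot, so the ordinary comparison of binding curves answers her question.

To complete the record, and to repeat the check on later batches, she should follow the usual procedure.

1. Match the IgG concentrations after reconstitution, since a volume error would look like a change in potency.
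2. Run replicate dilution series of both aliquots on one plate, with healthy donor IgG as a negative control. Keep assembly and washing times identical. This matters most, because the convertase decays during handling.
3. Subtract the matching C3b-only reading at every dilution.
4. Fit both curves and check that their slopes and plateaus agree.
5. Divide the concentration giving half-maximal binding for the frozen aliquot by that for the dried aliquot. A ratio near one indicates retained binding.
6. Compare that ratio and its uncertainty with the laboratory's existing acceptance limits.

A properdin inhibitor would have nothing to act on in these wells, and a properdin titration would address a different question. Provided the ratio meets our limits, I will countersign her entry as written.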